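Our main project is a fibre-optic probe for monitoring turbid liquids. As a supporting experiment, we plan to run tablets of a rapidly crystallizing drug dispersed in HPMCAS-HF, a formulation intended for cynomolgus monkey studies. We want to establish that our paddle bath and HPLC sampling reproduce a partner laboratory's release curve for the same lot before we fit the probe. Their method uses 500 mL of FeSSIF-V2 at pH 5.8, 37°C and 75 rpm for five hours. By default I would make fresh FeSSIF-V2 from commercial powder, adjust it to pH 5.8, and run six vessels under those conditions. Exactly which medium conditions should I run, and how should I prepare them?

My comparison is between two laboratories testing the same lot, and the HPLC will report whatever drug passes through sampling and remains dissolved until injection.

The pH gives me pause, because HPMCAS-HF dissolves only at around pH 6.5 and above. At 5.8, release may be slow and incomplete, and may say little about a monkey's intestine. But I am not predicting exposure, and the partner's tablets faced the same limitation. Raising the pH would make any disagreement uninterpretable. Small pH errors could affect polymer swelling, but the medium is well buffered and I am adjusting it anyway.

Medium ageing could change solubilization, though fresh commercial powder and the specified standing time deal with that. Its haze will matter for the probe, but chromatography separates the drug from the lipids.

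Sampling is harder to dismiss. A low reading could reflect limited release, crystallization in the vessel, or drug lost on a filter or in a cooling vial. Fine particles passing into organic diluent would instead read as released drug. With a rapid crystallizer, handling could therefore create a mismatch even with identical baths. That argues for copying the partner's sampling, and gives me no reason to alter the medium.

For six vessels, 3.5 L is enough. As I recall the recipe, the buffer contains about 55 mM maleic acid, 82 mM sodium hydroxide and 126 mM sodium chloride, with 9.76 g of powder per litre, but I will weigh from the supplier's instructions. I adjust the buffer to pH 5.8, dissolve the powder, make up to volume, let it stand as directed and confirm the pH.

I see little risk in the default medium, so I will run six vessels of fresh FeSSIF-V2, 500 mL each, at pH 5.8, 37°C and 75 rpm for five hours. My one precaution is to match the partner's filtration or centrifugation and dilute the clarified samples immediately.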